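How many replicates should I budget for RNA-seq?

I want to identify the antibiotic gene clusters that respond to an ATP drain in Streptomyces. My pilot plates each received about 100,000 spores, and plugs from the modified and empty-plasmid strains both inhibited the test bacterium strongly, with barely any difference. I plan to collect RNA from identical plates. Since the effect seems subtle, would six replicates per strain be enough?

With 100,000 spores per plate, your control is already producing strongly. Crowding may have starved it into activating the same clusters you hope to find, and extra replicates would not restore that lost contrast. Redo the pilot at roughly 1,000 viable spores, with 10,000 and 100,000 beside it as your own check, since the evidence is sparse and not every lab sees this. Collect RNA where both strains grow consistently and control zones are small, and base replication on that condition. Don't assume the effect is subtle, either, because LC-MS can reveal large differences behind matching zones.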